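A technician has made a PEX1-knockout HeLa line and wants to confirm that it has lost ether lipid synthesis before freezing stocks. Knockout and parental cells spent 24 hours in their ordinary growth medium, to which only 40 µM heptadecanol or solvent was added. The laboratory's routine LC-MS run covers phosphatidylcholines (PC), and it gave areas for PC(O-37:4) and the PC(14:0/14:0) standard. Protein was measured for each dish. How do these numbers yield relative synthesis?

A PC readout becomes unreliable under added palmitate, which depresses wild-type ether PC labeling and rescues only ether phosphatidylethanolamine in beta-oxidation mutants. Here the medium received no fatty acid supplement, so PC(O-37:4) detects a synthesis defect and the existing run is sufficient.

Start with the peak area, which is proportional to the lipid present and the fraction recovered. The standard shares those losses, so dividing by its area cancels them. Allowing for cell material gives

A = (PC(O-37:4) area / PC(14:0/14:0) area) × standard amount / mg protein.

The units are arbitrary, since the two species respond differently. Solvent dishes contain background alone, whereas labeled dishes contain background plus new product. Therefore

S = A(heptadecanol) − A(solvent).

The remaining response factor is common to both lines and cancels in

Relative synthesis = S(knockout) / S(parental).

Provided the marker is abundant and accumulates over time in parental cells, this ratio can be read directly as relative net incorporation. Ether bond formation requires functional peroxisomes, so a true PEX1 knockout should give a value near zero.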